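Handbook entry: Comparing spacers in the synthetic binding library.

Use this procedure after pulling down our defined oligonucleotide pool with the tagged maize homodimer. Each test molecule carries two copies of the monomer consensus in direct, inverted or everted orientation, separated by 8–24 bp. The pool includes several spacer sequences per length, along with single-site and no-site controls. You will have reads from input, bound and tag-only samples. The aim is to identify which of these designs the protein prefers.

These reads arise when immobilized protein retains some molecules more efficiently than others, so favored arrangements make up a larger share of the bound pool than of the input. The usual analysis counts consensus pairs.

Such counting can fail when half-sites overlap or lie about 0–1 bp apart. One half may then prefer bases unlike the monomer motif, and the whole site must be learned afresh. Here, both halves were synthesized as consensus copies at least 8 bp apart. Every arrangement under comparison is visible to a consensus search, so proceed with ordinary counting.

1. Trim the reads and match them to the design sheet. Discard those with insertions or deletions, because these can change the gap.

2. Count pairs for each orientation and gap, treating a molecule and its reverse complement as the same design. Keep the motif boundaries fixed so that gaps are comparable.

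3. Divide each arrangement's fraction of bound reads by its fraction of input reads. This corrects for uneven synthesis. Flag designs with few input reads, since their ratios are unstable.

4. Calculate the same ratio for the tag-only sample, which reveals molecules that stick to the beads or tag.

5. Compare enrichment among the two-site designs, using the single-site and no-site controls as baselines. Every test design contains two consensus copies, so this comparison holds intended monomer abundance constant.

6. Check agreement between replicates and between different spacers of the same length. A lone outlier may reflect an accidental extra site in its spacer.

7. Run a gel shift of the leading designs beside a single-site probe, because enrichment alone does not show that two subunits are bound.

8. Report the ranked arrangements and state that they cover gaps of 8–24 bp, since the library tests only that range.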